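A flow cytometry gate is supposed to count all the cells of one type. For Thetis cells, found in mouse lymph nodes, it usually requires the protein RORγt. But one subset makes very little, and in young mice about half of that subset falls outside the gate.

Now think of fishing out gut bacteria with a sugar-binding protein. It seems prudent to ignore species you couldn't detect in the starting sample. Yet the fishing enriches rare binders, so you throw away real catches. In both fields, being conspicuous has become a condition of being believed.

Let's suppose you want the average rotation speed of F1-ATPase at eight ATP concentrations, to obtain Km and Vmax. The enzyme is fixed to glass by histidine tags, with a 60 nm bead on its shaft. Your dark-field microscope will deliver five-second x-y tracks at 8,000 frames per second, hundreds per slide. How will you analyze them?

You have to separate real cases from background, and if you ask for the textbook appearance, you'll lose the modest ones. A handsome circle is your bright marker, or your abundant species. Most rotors may be sitting among the blobs. What the analogies can't tell you is that circles can be slower, so Vmax may fall by about a fifth while Km and the fit raise no alarm.

And unlike a cell, a recovered bead needs more than counting. Its noisy track crosses the center and loses turns. So let the spectrum of x + iy do both the choosing and the measuring. Noise contributes equally to both directions on average, whereas rotation favors one. Leave out drift, and divide the forward excess by total power. Start by accepting 0.15 overall and 0.2 while spinning, and tighten until almost nothing passes without ATP. Then fit a Gaussian to that excess and take its center as the speed.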